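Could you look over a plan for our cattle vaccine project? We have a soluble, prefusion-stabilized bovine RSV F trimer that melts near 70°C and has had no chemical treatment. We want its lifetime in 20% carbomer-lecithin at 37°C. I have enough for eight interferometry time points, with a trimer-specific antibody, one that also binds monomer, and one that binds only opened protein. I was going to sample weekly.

Spend seven of those points on 0, 2, 6, 12, 24, 48 and 72 hours, and keep the last for day seven. With unfixed HIV Env, even when thermostable, this adjuvant can eliminate detectable binding within three days, while saponin complexes leave about half after a week. Whether F behaves likewise is uncertain, but weekly sampling could miss its entire decay.

Be ready for the first two antibodies to lose binding together. For each, calculate 100 × response at time t / untreated starting response within the linear range, and never divide one by the other. Read late samples minimally diluted against an adjuvant blank. Report the open-form response directly and run native gels, since an absent open-form signal cannot establish integrity.

If loss is rapid, try a saponin adjuvant or glutaraldehyde fixation, titrating the fixative against your antibodies. Then repurify and compare fixed and unfixed protein together. Persistent binding by fixed F would argue against assay interference. Only immunization can show whether fast decay matters in cattle.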